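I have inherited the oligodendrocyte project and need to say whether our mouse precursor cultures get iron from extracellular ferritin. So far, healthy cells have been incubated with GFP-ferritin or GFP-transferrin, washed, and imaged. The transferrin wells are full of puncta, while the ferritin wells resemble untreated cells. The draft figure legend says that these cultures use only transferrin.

First I must see whether untagged, loaded ferritin rescues iron-starved cells whose trafficking still works. I will chelate iron, wash, add ferritin in transferrin-free medium, and look for transferrin receptor mRNA to fall relative to medium alone. Intact ferritin should outperform empty cages, heat-denatured ferritin, and matched free iron. That would support an iron source, though it would not prove uptake by healthy cells.

The dark wells settle nothing. Ferritin carries roughly a thousandfold less GFP per iron atom than transferrin, and the tag might obstruct binding. That legend must wait.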